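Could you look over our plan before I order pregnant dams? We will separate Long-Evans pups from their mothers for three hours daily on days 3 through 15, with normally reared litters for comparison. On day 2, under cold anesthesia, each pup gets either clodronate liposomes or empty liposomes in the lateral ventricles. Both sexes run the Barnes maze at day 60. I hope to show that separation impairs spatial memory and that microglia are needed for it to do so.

Order enough dams for eight groups: uninjected, saline, empty liposomes and clodronate under each rearing condition. Your current controls receive particles that can change neonatal microglia, plus chilling and a needle. If separation harms memory only alongside those challenges, clodronate could still give a convincing rescue. Evidence for that scenario is thin, but your four groups cannot exclude it.

Within each sex, estimate separated minus normally reared performance for every treatment, and compare these using interaction contrasts with confidence intervals. Make your claim if all three controls show a similar deficit that clodronate reduces. A deficit restricted to injected controls suggests that delivery contributed.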